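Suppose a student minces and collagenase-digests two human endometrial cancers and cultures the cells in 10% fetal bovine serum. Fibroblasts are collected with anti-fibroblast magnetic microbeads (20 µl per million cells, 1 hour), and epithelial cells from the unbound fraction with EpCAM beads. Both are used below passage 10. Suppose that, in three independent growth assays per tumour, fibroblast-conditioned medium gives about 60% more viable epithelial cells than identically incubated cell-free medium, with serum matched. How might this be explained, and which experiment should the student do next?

My first thought is that the fibroblasts release something that helps epithelial cells divide or survive. Matched serum and identically incubated medium account for serum dose and medium ageing, and nutrient consumption by fibroblasts would tend to reduce growth.

If that conclusion later proved wrong, where would I look? I would go back to the sorting and expansion, because the medium control cannot tell me which cells are responding. Beads enrich without guaranteeing purity, and fibroblasts often outgrow primary epithelium in 10% serum. As a rough illustration, a 1% contaminant gaining twofold per passage reaches half the culture in seven passages. However, fibroblast depletion followed by EpCAM selection should leave few, and a takeover usually shows as spindle cells replacing epithelial islands. For a 10% contaminant to produce the whole gain, its final number would have to rise sevenfold. I think that is unlikely, so a false result would need substantial overgrowth, which cytokeratin and EpCAM staining at the assay passage would reveal.

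I also wonder whether any living cells would improve the medium, for example by releasing pyruvate or cysteine. Cell-free medium cannot show that. It could matter in sparse primary cultures, although 10% serum should lessen the dependence. It would still be a real effect of conditioning, but it would not be particular to cancer fibroblasts.

My likeliest explanation is therefore paracrine support of proliferation or survival in these two tumours, with IL-6, HGF and CXCL12 as untested candidates. Next, I would compare medium from tumour fibroblasts with medium from benign endometrial fibroblasts, epithelial cells and no cells, matching producer cell number, passage and serum. I would count cytokeratin-positive cells and measure EdU uptake and cell death. If tumour fibroblasts give the largest effect, I would profile their secreted factors and neutralise the leading candidates.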